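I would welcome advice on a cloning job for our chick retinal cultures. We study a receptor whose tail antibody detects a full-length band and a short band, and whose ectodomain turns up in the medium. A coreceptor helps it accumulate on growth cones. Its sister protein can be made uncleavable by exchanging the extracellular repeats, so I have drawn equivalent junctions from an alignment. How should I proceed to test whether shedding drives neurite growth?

Such bands typically arise when a protease releases the ectodomain and leaves the tail behind. An alignment cannot establish where that happens. Your exchange might leave cutting intact yet disrupt coreceptor binding, so poor growth would mislead you. Fly Robo3 offers a precedent for that biochemical failure, though only in culture.

Map your receptor's new terminus by mass spectrometry first, then try small nearby substitutions. At equal expression, select for reduced short/(short + full-length) signal and reduced ectodomain release. Before measuring neurites, confirm that ligand and coreceptor still co-immunoprecipitate and that the coreceptor still raises the surface-to-total ratio normally.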